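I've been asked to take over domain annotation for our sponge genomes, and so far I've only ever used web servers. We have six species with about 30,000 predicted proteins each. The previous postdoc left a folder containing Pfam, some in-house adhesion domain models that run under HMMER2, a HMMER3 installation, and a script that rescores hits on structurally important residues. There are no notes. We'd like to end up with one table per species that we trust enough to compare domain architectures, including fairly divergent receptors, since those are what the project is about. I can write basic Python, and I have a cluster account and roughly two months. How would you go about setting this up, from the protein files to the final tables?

I'd build a plain HMMER3 baseline first, then add the inherited parts.

1. In weeks 1 and 2, keep one isoform per gene, check completeness with BUSCO, and run current Pfam using hmmsearch --cut_ga --domtblout. Add SignalP and DeepTMHMM.
2. In weeks 3 and 4, run the adhesion models under HMMER2, since converting them loses whole-domain alignment and invalidates their cutoffs. Test the rescoring script on known receptors and wrong-superfamily SCOPe decoys, separately for each version, choosing cutoffs that pass, say, 1% of reported wrong hits. Rescored wrong hits tend to look more significant under HMMER3, so its cutoff may need to be 100 to 1,000 times stricter.
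3. In weeks 5 and 6, rebuild key models with your confident sponge hits, search again, and check unexplained receptor regions with HHpred or Foldseek.
4. Finally, resolve overlaps without comparing scores or E-values across programs, and write one row per domain with protein, coordinates, source, score, model coverage and confidence.

Check apparent domain losses against the genome, because broken gene models mimic them.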